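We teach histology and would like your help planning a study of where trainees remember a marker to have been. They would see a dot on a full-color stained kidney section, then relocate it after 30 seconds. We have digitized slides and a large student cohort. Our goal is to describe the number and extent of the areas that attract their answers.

Fitting a preset number of attracting points is customary, but it assumes your count. On grayscale scenes recalled within seconds, relayed answers form graded clusters that even 20 points describe badly. This isn't established for color histology or 30-second waits, so test one slide. Pass each answer to a new trainee as their dot, repeat until the distribution stabilizes, and smooth the endpoints. Fit points to equally many single reproductions. See whether fresh errors better follow the fitted directions or climb the density. Adopt the better predictor, stating smoothing and exposure with any count.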